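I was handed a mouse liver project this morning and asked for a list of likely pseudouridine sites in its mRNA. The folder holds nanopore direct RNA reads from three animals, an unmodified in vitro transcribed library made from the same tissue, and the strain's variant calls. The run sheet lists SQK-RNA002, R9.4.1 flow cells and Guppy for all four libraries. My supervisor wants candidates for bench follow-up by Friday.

Most people would start by looking for uridines that are read as C, so let me think about whether that suits these reads. It fails on RNA004, where basecalling largely removes the miscall and a mismatch requirement can reject fully modified sites. There I would use Dorado's occupancy minus the unmodified background for the same 9-mer. But these libraries are RNA002, where the miscall is the established signal, and the RNA004 procedure doesn't apply. I'll go ahead with mismatch.

First, I'll confirm that all four libraries were basecalled with the same settings, and align them to one reference.

Second, I'll remove known variants and ambiguous alignments, because either can put a C in the reads without any modification.

Third, I'll count U and C calls at each reference uridine. I'll ask for at least 20 reads in both native and unmodified RNA as my working minimum.

Fourth, I'll calculate C/(C + U) for each library and subtract the unmodified value at that position, since some contexts are miscalled anyway.

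Fifth, I'll test the native counts against the control counts with a one-sided Fisher's exact test and correct for the number of positions. I'll rank the significant sites by excess mismatch, favouring those seen in all three mice.

Finally, I'll flag low-complexity sequence and positions near other suspected modifications, then send the best candidates for chemical mapping. Agreement between mice isn't validation, because a systematic error would repeat too. I also won't report mismatch as percent modification, since its strength varies with context.

Labs have had mixed results on how these signals behave, so I shouldn't assume the pattern holds everywhere. Before passing on the list, I'll check that known pseudouridines in any residual rRNA reads show excess C calls. Anyone reusing these notes should make that check on their own run.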